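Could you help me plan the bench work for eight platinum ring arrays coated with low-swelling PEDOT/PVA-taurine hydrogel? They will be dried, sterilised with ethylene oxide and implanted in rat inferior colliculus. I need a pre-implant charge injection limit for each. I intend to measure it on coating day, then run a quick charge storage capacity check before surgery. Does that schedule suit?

Move the measurement later. This coating's injection limit is lower after drying and ethylene oxide, while storage capacity initially looks unchanged, so your quick check would miss the loss.

Once the arrays are sterilised and aerated, soak them in buffered saline for 24 hours. Apply charge-balanced biphasic pulses, 100 microseconds per phase, increasing the current until the end-of-cathodic-phase voltage, minus the access voltage, reaches −0.6 V against Ag/AgCl. Multiply that current by phase width and divide by geometric area. Use this rehydrated value as each array's pre-implant baseline.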